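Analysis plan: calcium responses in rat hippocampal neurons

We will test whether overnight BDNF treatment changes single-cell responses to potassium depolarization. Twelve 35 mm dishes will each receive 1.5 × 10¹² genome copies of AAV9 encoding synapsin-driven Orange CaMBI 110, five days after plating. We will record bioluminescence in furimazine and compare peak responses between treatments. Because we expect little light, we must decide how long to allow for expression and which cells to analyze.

The natural choice is to allow a week for brightness. However, overexpressed Orange CaMBI 110 forms fluorescent puncta, and affected cells emit little bioluminescence and do not respond. We will therefore record on day 4 after transduction, since aggregation can be extensive by day 5. Backups will be transduced later and recorded at the same interval. This timing has limited support, so we will count punctate cells at high magnification daily from day 3. We will exclude them by appearance before viewing responses and report the fraction excluded per treatment.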